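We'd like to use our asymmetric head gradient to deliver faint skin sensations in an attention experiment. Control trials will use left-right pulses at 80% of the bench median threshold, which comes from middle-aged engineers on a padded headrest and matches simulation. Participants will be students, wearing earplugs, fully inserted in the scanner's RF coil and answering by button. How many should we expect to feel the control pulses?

Possibly most of them, though the route to that answer matters more than the guess. You're defining "imperceptible" with other people in another setup. When sensitivity depends strongly on who is tested and how they lie, a modest margin can vanish in the move.

Your engineers are older, and their heads probably sat farther out. Both raise the left-right threshold, position by something like 20 mT/m per centimeter. If your scanner median is a third lower, the control pulses will exceed it, and you could mistake a weak contrast between conditions for a weak attention effect.

This face-stimulating axis can fall well below bench and simulated values even when the others transfer tolerably. Measure it in 20–30 students first, in the real RF coil, checking the glabella's offset on localizers. Since individuals vary more than twofold, set each participant's control below their own threshold at that verified position.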